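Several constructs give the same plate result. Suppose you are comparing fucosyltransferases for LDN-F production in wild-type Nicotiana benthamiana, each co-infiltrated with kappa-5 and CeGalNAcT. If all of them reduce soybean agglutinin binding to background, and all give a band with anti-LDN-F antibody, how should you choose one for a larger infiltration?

These results do not make the constructs equivalent. A band shows that some LDN-F is present, while a blank lectin well can reflect either masked or absent GalNAc. The hybrid sialTnFucT9a suppresses binding even though much of its product is fucosylated terminal GlcNAc.

Favor Schistosoma mansoni FucTD or FucTE, which yield mainly LDN-F in this system and no detectable fucosylated terminal GlcNAc. Verify your candidate before scaling up, alongside a control with no added fucosyltransferase.

Label glycans released from purified kappa-5 with anthranilic acid, and split the sample. Digest one half with both β-N-acetylglucosaminidase and β-N-acetylhexosaminidase to help distinguish structures that share a mass. Analyze both halves by negative-ion MALDI-TOF. For glycans bearing core xylose and fucose, compare LDN-F at m/z 1860 with the digestion-resistant side product at 1657.

When both are missing, check carrier loading and transferase activity. When 1657 is prominent, record a mixture, or change to FucTD or FucTE and remeasure. When LDN-F dominates and 1657 is absent, scale up that construct and track it by lectin and blot.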